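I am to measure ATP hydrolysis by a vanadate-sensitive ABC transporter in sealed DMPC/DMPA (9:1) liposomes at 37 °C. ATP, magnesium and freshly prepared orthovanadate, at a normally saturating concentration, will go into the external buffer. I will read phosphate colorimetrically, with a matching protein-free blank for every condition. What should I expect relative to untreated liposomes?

The obvious worry is background colour from vanadate or decomposing ATP, but the matched blanks cover that.

What makes me pause is dosing an embedded protein from outside. Anything that must cross a covering can fall short of its target. Brief acid treatment yields poor peptide coverage from Staphylococcus aureus, for instance, possibly because the cell wall stays partly intact. These very lipids can raise the required dose of a membrane-entering inhibitor roughly thirtyfold over POPE/POPG, perhaps by keeping it out.

But that requires lipid to lie on the route. Vanadate arrives from water and traps ADP in the nucleotide-binding domains, which project beyond the membrane. Any site that my external ATP reaches, vanadate reaches too. Inward-facing sites get no ATP and contribute no signal.

So I expect strong inhibition. I will keep the DMPC/DMPA, use the usual vanadate concentration, subtract the blanks and report activity as a fraction of the untreated rate.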